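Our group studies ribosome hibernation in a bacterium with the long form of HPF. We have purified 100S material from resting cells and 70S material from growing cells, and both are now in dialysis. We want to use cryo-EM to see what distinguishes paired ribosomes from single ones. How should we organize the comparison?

The customary design makes the 70S fraction the monomer-only reference, but that fraction can be full of real dimers on the grid. HPF is itself dimeric, and its unused binding domain probably catches a second ribosome after separation. Few preparations have been examined this way, so inspect both of yours after dialysis. Sort particles by whether they share a consistent 30S–30S contact, and keep confirmed pairs from either sample for analysis. For a reference free of dimers, purify ribosomes from a mutant without HPF or its C-terminal dimerization domain.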